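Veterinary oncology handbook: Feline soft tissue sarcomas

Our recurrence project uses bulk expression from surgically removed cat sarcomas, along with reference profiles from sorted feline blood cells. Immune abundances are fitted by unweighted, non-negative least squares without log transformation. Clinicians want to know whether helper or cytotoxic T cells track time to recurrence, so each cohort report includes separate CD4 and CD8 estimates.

Most people first trim the references' highest genes. That misses tumor-only extremes, which dominate squared error and pull similar subsets in opposite directions.

1. Correlate CD4 with CD8, since r ≤ -0.3 suggests this artifact.
2. If flagged, gather every sarcoma's most expressed signature gene and remove the entire set everywhere, references included, to end its influence.
3. Refit, repeating until r exceeds -0.3. Merge subsets only if that fails or distinguishing markers disappear.
4. Document removed genes and both correlations, and compare with subset staining, because this stopping rule is heuristic and cannot validate itself.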